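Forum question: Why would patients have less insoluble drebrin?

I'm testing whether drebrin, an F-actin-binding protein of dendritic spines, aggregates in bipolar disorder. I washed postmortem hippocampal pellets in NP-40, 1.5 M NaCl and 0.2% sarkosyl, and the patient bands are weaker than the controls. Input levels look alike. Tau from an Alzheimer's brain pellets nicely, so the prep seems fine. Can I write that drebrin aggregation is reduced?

Best answer: Not yet. Reprobe for actin, which those washes tend to leave behind. Drebrin attached to it could swamp any scarce aggregates, and losing that attachment would weaken your band even if aggregates were accumulating. Tau pellets either way, so it cannot settle this.

Make a harsher prep in 50 mM HEPES, pH 7.5, at 0–4 °C, always saving the pellet. Lyse 10% homogenate in 0.5% Triton X-100, spin at 20,000 × g for 20 minutes, and repeat. All further spins are 130,000 × g for 45 minutes. Wash twice with 1.6 M sucrose plus 0.5% Triton. Digest for 16 hours in 1 M NaCl, 40 units/mL DNase I, 20 mM MgCl₂ and 30 mM CaCl₂, then spin and wash without enzyme. Finish with two 0.5% sarkosyl washes and dissolve in 8 M urea, 1% SDS.

Before comparing patients, show on spare tissue that actin disappears while tau stays. Evidence for such reversals is narrow, so drebrin needs its own test. Meanwhile, report possible loss of cytoskeleton-bound drebrin, with aggregation unresolved and possibly increased.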